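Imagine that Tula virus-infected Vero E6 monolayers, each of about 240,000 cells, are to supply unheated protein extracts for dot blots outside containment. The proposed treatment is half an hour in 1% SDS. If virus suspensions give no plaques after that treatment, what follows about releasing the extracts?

A negative titration describes only the material tested, here free virus. Extending it to cells requires both to respond alike, yet infected monolayers can remain infectious in unheated SDS. Harshness cannot bridge the gap, since milder 0.5% NP-40 substitute leaves no detectable virus in these monolayers.

The evidence must therefore come from treated cells. Start with 100 µl of that milder solution per drained monolayer for 30 minutes at room temperature. Treat your heaviest sample in triplicate, remove the detergent, then culture and passage. Release extracts only with every replicate negative, growth in PBS-treated and spiked-lysate controls, and biosafety approval.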